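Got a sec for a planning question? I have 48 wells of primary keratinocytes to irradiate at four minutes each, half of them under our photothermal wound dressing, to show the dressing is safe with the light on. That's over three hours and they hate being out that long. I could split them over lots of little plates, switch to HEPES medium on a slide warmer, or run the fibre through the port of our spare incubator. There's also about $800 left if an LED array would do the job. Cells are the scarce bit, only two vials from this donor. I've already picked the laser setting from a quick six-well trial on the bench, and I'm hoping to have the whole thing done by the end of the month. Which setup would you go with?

I'd run the fibre into the spare incubator, provided your laser safety officer is happy with it. The cells keep their temperature, CO2 and humidity, and a warm start makes the safety claim more convincing.

Recheck your laser setting in there before committing cells, though. Your bench trial probably started well below 37 °C, and the same 10 °C rise that ends at 34 °C on the bench would end at 47 °C. Use cell-free wells with wet dressing and your real plate and volume, since heating in a six-well plate won't transfer directly to smaller wells. Log the full four minutes with a fine thermocouple at the well bottom, out of direct light. I'd aim to stay below about 41 °C. If the dressing needs to run hotter to work, test that dose, because safety has to be shown at the intended setting.

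Even with little measured warming, cells starting at 37 °C may tolerate only a fraction of the bench power, possibly because they run hotter than the probe. This depends on the setup, so check it in the cell pilot below.

For the run, use four plates of 12 spaced wells, with both groups on each and dark controls with and without dressing. Clamp the fibre over a positioning template, switch off before opening the door, and let a dummy well confirm that the temperature has recovered after each move.

As for the other options:

- Small plates on the slide warmer are the best fallback if repositioning inside is awkward, and need the same power check. Three or four wells each keeps the time out to about 15 minutes.
- HEPES at 10 to 20 mM helps with those short trips, but I wouldn't rely on it for three hours.
- An LED array is worthwhile if this becomes routine, but delivery and recalibration could eat your month.

Do the temperature checks this week while you expand one vial, keeping the second frozen and banking spare early-passage cells. Pilot a few wells without dressing, from about a tenth of the bench power up to the full setting, and compare next-day viability and cell counts with dark controls. Choose a power below any decline, confirm it still heats the dressing enough to work, and try a few dressed wells. Then run the full set at about 70% confluence. Read viability at 24 and 72 hours with resazurin, which lets you reuse the same wells, removing the dressing first so it can't interfere.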